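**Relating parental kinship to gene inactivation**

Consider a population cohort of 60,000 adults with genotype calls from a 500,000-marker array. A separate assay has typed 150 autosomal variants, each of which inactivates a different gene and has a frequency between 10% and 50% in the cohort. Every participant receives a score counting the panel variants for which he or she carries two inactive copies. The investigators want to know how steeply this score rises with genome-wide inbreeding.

The standard analysis regresses the outcome on the frequency-based coefficient F_UNI, and its weakness appears when rare recessive alleles drive that outcome. Incidental homozygosity at common markers then behaves as measurement error, reducing the slope by a factor of about var(F_ROH)/var(F_UNI). For such traits one uses F_ROH, the portion of the genome lying in homozygous runs longer than 1.5 Mb.

In this example, every variant contributing to the score has a frequency of at least 10%. Rare alleles cannot contribute, and two inactive copies count equally inside or outside a long run. F_UNI is the better predictor of homozygosity at common variants, so the standard analysis is appropriate.

1. Separate the participants by ancestry, because the coefficient depends on allele frequencies.
2. Retain autosomal array SNPs with minor allele frequency of at least 5%. Discard markers and participants with more than 3% of calls missing.
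3. Obtain F_UNI as Fhat3 from PLINK's `--ibc`. It is the average across SNPs of [x² − (1 + 2p)x + 2p²]/[2p(1 − p)], where x counts copies of an allele whose frequency is p.
4. Fit a linear model of the score on F_UNI, age, sex and at least ten principal components.
5. Report the slope with its confidence interval. Its standard error is close to residual SD/(√N × SD(F_UNI)). Multiplying the slope by 0.0625 gives the expected increase for offspring of first cousins.
6. Plot the mean score across bins of F_UNI to confirm that a straight line is adequate.

The literature on the relative merits of these estimators is unsettled, so the result deserves a direct check. An inactivating allele of frequency q is homozygous with probability q² + Fq(1 − q). The fitted slope should therefore lie near the sum of q(1 − q) over the panel, allowing for sampling error. A large discrepancy calls for a closer look at population structure and genotyping quality.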